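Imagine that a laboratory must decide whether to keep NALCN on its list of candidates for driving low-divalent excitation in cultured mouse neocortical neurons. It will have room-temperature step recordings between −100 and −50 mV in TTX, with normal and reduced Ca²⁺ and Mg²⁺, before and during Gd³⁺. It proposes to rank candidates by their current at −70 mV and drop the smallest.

**Would a tiny Gd³⁺-sensitive response at −70 mV justify dropping NALCN?**

No. In these cells that response reverses near −60 mV, far from NALCN's 0 mV, so it cannot be read as NALCN alone. Masking by an outward current is one unproven explanation.

**What number should inform the ranking?**

Find D(V) by subtracting the low-minus-normal current in Gd³⁺ from the same difference without it. Use D(−70) if the relation is linear and aims at zero near 0 mV. If it reverses far below that or shows time-dependent outward current, place 0.7 × D(−100) beside D(−70). This estimate is unresolved unless D(V)/V plateaus and inward current is sustained at the most negative steps.

**Could a modest scaled value rule NALCN out?**

No, because it is not an upper bound. Other inward currents would exaggerate it, but NALCN sometimes loses conductance with hyperpolarization in cell lines, and similar behavior in neurons would make it too low. The laboratory should verify seal stability, rank NALCN provisionally, and retain it until knockout or knockdown tests its contribution.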